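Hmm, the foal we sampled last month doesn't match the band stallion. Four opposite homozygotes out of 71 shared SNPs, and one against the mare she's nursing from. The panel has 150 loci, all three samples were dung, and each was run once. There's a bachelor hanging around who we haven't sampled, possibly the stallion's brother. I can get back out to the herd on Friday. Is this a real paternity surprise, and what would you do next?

Probably not, though it's still open. With only 71 of 150 loci shared and single runs from dung, allele dropout could produce four false mismatches, and the one against the mare suggests it is happening. A brother of the true sire could also mismatch this little, however.

Rerun all three extracts in triplicate now. If the foal or stallion proves heterozygous at those loci, the mismatches disappear.

On Friday, collect two fresh, observed droppings each from the foal, mare, stallion and bachelor, swabbing the surfaces into lysis buffer. Compare both males on consensus genotypes, with the mare included, using likelihood software that allows for error, such as Cervus. I'd believe the surprise if several stallion mismatches persist in good samples, and favour the bachelor only if he fits cleanly.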